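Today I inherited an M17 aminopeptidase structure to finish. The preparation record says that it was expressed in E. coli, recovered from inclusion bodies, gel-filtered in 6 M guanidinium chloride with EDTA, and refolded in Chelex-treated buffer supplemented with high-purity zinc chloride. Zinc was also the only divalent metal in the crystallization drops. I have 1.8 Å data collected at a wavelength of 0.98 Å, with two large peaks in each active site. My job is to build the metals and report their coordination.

Before I place anything, I want to know where these ions could have come from. The added metal can be the wrong one to model when an enzyme folds in its host and stays folded throughout purification. An M17 enzyme can then keep manganese at both sites despite EDTA, and ordinary refinement will accept it as zinc. Such a preparation calls for fluorescence and data on both sides of the zinc edge.

This protein, however, was gel-filtered in 6 M guanidinium chloride. Its binding sites were unfolded while free and chelated ions were separated from it. The sites then formed in clean buffer supplied with zinc. Host metal had no pocket in which to travel, so I will model zinc using the data I have.

1. I will refine the protein first and calculate ordinary and anomalous difference maps, keeping Friedel mates separate, to locate the ions accurately.

2. I will put zinc into both peaks in every subunit, with scattering factors appropriate to 0.98 Å, where its f″ is about 2.5 electrons.

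3. I will build the coordinating side chains and any bridging solvent that the density supports. Zn–O targets of about 2.0–2.1 Å should be loose enough to allow a truly longer contact.

4. I will refine positions and B-factors, and compare each ion's B-factor with those of its ligands. If a site looks weak, I will refine its occupancy separately, because refolding need not fill both sites equally.

5. I will check that the residual density is flat and that the geometry agrees among any independent subunits.

6. I will tabulate ligands, distances, occupancies and B-factors, and describe the refolding as the basis for the assignment.

My report will call this the zinc-reconstituted enzyme, since the structure does not say which metal it uses in the cell. I do not need to request more beamtime.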